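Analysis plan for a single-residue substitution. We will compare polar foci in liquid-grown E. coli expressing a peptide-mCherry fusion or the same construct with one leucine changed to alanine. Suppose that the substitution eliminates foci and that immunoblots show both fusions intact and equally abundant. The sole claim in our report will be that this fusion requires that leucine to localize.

Tag choice becomes a concern when a peptide is said to localize by itself. TlsN, for example, gives polar foci with mCherry in broth-grown E. coli and almost none with monomeric superfolder GFP. Our claim concerns only what the fusion requires. Both constructs share the tag and match in integrity and abundance, so the inference holds whatever mCherry contributes.

We will score blinded images, calculate the fraction of cells with foci per independent culture, and report the difference with its confidence interval. We will proceed with the mCherry pair as designed.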